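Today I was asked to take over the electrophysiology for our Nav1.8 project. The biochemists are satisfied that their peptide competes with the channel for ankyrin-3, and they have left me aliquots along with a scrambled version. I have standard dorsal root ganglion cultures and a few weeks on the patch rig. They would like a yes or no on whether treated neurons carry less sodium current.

Before I could honestly say no, I would need conditions in which a working peptide does something. Quiet cultures will not provide them. Losing ankyrin binding lowers conductance after sensitization or injury, apparently because the extra channels sent to the membrane are then left open to endocytosis. Extra recordings at baseline would only make a misleading answer more precise.

The order therefore matters. Peptide or scramble goes on a day early. Each coverslip then spends its last 30 minutes before patching in 250 µM 8-Br-cAMP at 37°C. I will alternate treatments and spend the same short time on each.

A few coverslips will skip cAMP. The scrambled ones tell me whether sensitization worked, which matters because this approach rests on little published work. The peptide ones should show no drop, and any drop would make me suspect toxicity or direct block.

My deciding comparison is tetrodotoxin-resistant conductance between the stimulated groups, each needing about 16 × (SD/difference)² cells. I will report no only if sensitization succeeded and the confidence interval excludes a minimum effect chosen beforehand.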